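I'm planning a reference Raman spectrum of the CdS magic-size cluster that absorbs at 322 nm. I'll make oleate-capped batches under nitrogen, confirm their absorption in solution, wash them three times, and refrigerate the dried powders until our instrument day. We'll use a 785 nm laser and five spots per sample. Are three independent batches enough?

Before counting batches, notice that you establish identity before several handling steps and measure after them. Handling can alter a delicate species, and replicates handled alike will agree on the altered material. In DNA footprinting, reactions meant to cut at guanine and adenine also cut, for unknown reasons, at the thymine substitute aminoallyl-dU, adding bands that look legitimate.

Your counterpart is the workup. Oleate-capped clusters can partly become ordinary quantum dots during purification, and cold can turn the 322 nm isomer into the 311 nm one, even when dry. Your reference could therefore blend three species.

Make the batches with phenylacetic acid in place of oleic acid. Those clusters tolerate purification better, though nobody knows why and labs report mixed results. Test an aliquot before washing, after each wash and after drying, looking for an unmoved peak about 10 nm wide with nothing new at longer wavelengths. Then start with three batches, skip the refrigerator, measure each promptly at a controlled temperature, and repeat its absorption spectrum afterwards.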